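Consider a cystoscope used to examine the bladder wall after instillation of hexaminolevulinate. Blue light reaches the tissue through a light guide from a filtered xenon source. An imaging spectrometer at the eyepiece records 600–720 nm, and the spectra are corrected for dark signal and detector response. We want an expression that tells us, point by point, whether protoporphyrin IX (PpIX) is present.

Detected light sums porphyrin emission, autofluorescence and reflected lamp leakage, which survives both corrections. Approximate autofluorescence as u₀ − ux and leakage as v₀ + vx, with x = (λ − 660)/60 and u, v ≥ 0. Adding gives

F = a·PpIX + photoproducts + b₀ + (v − u)x.

Either u or v can dominate, so fit the slope with unrestricted sign, keeping fluorophore amplitudes nonnegative. Forbidding a rise pushes leakage into amplitudes and residuals. Report PpIX where a exceeds its own 99.99% confidence half-width, and check the linear approximation on blanks.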